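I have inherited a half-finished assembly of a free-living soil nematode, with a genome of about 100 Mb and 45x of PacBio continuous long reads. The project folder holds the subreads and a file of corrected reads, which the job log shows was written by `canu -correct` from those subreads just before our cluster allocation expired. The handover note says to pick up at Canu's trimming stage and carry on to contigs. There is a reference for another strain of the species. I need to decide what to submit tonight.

Starting at trimming means trusting whatever corrected these reads, so their origin is the first thing to settle. The case to worry about is noisy PacBio data corrected by CONSENT and passed to Canu with its own correction skipped. At this genome size, that can cut NGA50 more than tenfold and lose around a third of the assembly, even when miniasm handles the same reads well. With such a file I would go back to the subreads.

But the log shows that Canu made this file from raw reads. Resuming simply completes its normal pipeline in separate jobs. Repeating the correction would spend compute for nothing, so I will follow the note.

1. I will confirm that the correction job finished and run `gzip -t` on its output, as I would after any interruption.
2. Using the same Canu 2 installation, I will trim with `canu -trim -p worm -d trim genomeSize=100m -corrected -pacbio worm.correctedReads.fasta.gz`.
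3. I will assemble with `canu -p worm -d asm genomeSize=100m -trimmed -corrected -pacbio trim/worm.trimmedReads.fasta.gz`, leaving the error rates at their defaults.
4. I will polish the contigs with the original subreads and check base accuracy.
5. I will run QUAST against the reference for NGA50 and misassemblies, remembering that some breakpoints may be real differences between strains.
6. I will divide both the total length and the length in contigs over 50 kb by 100 Mb. Both ratios should be near one if the assembly is reasonably complete and contiguous.

The methods section can say that Canu performed correction, trimming and assembly. The trimming job goes in tonight, with assembly queued behind it.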